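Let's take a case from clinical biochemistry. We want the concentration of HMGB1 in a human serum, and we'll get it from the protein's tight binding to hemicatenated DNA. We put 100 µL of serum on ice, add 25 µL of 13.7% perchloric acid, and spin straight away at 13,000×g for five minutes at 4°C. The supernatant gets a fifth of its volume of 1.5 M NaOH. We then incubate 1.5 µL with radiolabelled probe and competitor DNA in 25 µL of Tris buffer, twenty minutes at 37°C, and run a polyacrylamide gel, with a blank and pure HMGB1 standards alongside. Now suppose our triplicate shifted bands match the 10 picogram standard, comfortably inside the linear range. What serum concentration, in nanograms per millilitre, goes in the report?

Before calculating, we should ask whether HMGB1 survives the acid, since any loss would make us read low against pure standards. The final perchloric acid concentration is about 2.7%. That precipitates most serum proteins, but HMGB1 is unusually rich in charged residues and stays soluble even at 5%, the concentration classically used to extract it. Its DNA-binding domains refold readily after brief, cold acid exposure. The NaOH roughly balances the acid, and the Tris absorbs the small remainder, so we can take the band at face value.

Now we follow the volumes. Adding acid takes 100 µL to 125 µL, a 1.25-fold dilution. Adding a fifth of a volume of NaOH dilutes it another 1.2-fold, making 1.5-fold overall. Our 1.5 µL aliquot therefore represents 1.0 µL of serum. The 25 µL reaction volume does not enter the calculation, because the standard gives us a mass per reaction.

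We have 10 pg per microlitre of serum, and we report 10 ng/mL.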